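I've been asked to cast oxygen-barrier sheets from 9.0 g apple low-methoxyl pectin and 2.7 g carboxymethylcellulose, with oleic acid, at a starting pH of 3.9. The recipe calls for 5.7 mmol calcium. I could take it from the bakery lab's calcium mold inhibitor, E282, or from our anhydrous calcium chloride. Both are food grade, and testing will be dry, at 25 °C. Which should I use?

Purity would be most people's first question, but both bottles are food grade. The real difference is what accompanies the calcium. Salts that deliver the same metal can leave different pH values, and a weak acid near its pKa responds by gaining or losing much of its binding charge. Chloride would put me near pH 3.5, with pectin half ionized. E282 is calcium propionate, which should give about 4.8 and 95% ionization. Treating them as interchangeable could cost me barrier performance.

I'll take the propionate, because that counter-ion can lower oxygen permeance at the same calcium dose, probably through fuller crosslinking. I need 1.06 g, added slowly in solution. The mixture will be up to twice as viscous, so I may need a blade set at 1.2 mm. Experience elsewhere is mixed, so I'll make comparison sheets with 633 mg chloride and check replicates on permeance times thickness.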